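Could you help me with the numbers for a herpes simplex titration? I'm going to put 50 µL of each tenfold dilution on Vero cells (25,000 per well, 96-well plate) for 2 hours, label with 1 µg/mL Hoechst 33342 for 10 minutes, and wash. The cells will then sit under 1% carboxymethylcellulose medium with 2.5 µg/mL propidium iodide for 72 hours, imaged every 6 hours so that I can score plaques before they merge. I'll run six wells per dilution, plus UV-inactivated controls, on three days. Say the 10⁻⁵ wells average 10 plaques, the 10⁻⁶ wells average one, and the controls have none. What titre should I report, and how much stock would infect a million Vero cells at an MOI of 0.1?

The titre is the plaque count divided by the inoculum volume and dilution. Ten plaques from 0.05 mL at 10⁻⁵ gives 2 × 10⁷ PFU/mL, and one plaque at 10⁻⁶ agrees. The blank UV-inactivated controls indicate that plaques require infectious virus and are not patches of dye or inoculum toxicity.

The DNA-binding dyes could conceivably suppress replication and lower the count. To matter, they would have to stop a substantial share of infections from ever forming visible plaques, since merely smaller plaques still count. Hoechst is applied after adsorption, at roughly 2 µM for only ten minutes, and then washed out. Some remains bound, but this is a mild exposure. Propidium iodide is largely excluded by intact membranes, so it mainly enters cells that are already dying. Neither is likely to remove many plaques.

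Merging could also cause undercounting in such small wells. However, ten plaques across about 0.3 cm² are typically a millimetre or so apart, the overlay limits distant spread, and imaging every six hours allows neighbours to be counted while still separate.

Report about 2 × 10⁷ PFU/mL on Vero cells, based mainly on the 10⁻⁵ wells and accompanied by the spread across the three days. A million cells at an MOI of 0.1 require 10⁵ PFU, which is 5 µL of stock, conveniently delivered as 50 µL of a tenfold dilution.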